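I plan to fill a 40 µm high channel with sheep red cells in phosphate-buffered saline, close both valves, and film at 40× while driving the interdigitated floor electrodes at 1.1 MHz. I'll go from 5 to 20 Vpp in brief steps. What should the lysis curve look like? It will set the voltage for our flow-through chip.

With the valves shut, the field alone decides where each cell sits. An uneven treatment that repels its targets herds them into its own shelters, so turning it up may achieve very little.

Here negative dielectrophoresis will move cells from the intense field at the electrode edges to the weak field over the centres. Expect rows of intact cells and a curve that rises late or stays flat. You could end up rejecting voltages that completely lyse moving cells.

Open the valves and measure at 1–2 mm/s, so that cells must keep crossing edges. Begin at 20 Vpp, allow several transit times, and look for an empty outlet while cells still arrive at the inlet, with none accumulating between. Descend in 1 V steps until survivors appear, cooling between runs and keeping the outlet well below 50 °C. Then find the threshold again at each speed you intend to use.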